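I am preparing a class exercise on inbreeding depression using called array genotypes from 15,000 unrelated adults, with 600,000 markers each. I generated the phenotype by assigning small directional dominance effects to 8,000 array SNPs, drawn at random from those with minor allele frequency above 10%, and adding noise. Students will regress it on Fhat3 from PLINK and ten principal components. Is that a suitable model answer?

Regression on Fhat3 (F_UNI) is the usual approach, and it understates depression when rare recessive variants are responsible, because chance homozygosity at common SNPs is then noise. Real traits may therefore need F_ROH, the genome fraction in homozygous runs over 1.5 Mb. Your causal variants, however, are common array SNPs, so their chance homozygosity is part of the signal. Run `--ibc` and fit the regression as planned. Evidence on these estimators is mixed, so confirm that slopes from repeated simulations centre on the depression you built in.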